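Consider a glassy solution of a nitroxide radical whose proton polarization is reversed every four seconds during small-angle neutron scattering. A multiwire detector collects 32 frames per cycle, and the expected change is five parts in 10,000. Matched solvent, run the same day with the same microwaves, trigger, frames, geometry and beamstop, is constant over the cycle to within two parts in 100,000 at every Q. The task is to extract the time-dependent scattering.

Some multiwire detectors modulate their own response in step with the frames. The effect spreads from leaked beam into low-Q data and survives removal of the cycle mean, so an identically cycled blank must then be subtracted. Here the solvent run would have revealed it, yet that run is flat to a twenty-fifth of the signal. Subtracting it would only add noise. Proceed in the ordinary way: average each frame radially, calculate Z(Q,k) = I(Q,k) − ⟨I(Q)⟩, where the brackets denote the mean over frames k, and fit the polarization model directly to Z.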